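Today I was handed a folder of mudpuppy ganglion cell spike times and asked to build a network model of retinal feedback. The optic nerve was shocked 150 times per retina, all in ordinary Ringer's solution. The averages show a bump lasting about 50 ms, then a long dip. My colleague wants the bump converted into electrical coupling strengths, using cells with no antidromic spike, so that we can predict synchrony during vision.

Before fitting anything, I need to know whether the bump measures coupling. Nerve stimulation might itself make cells briefly more excitable, even those without antidromic spikes, and a blank bath shock wouldn't exclude that. Early excitation can persist when gap junctions are blocked, so fitting it all as coupling could badly inflate my weights and predicted synchrony.

I'll request recordings of the same cells, firing above 1 Hz, before and during 100 µM meclofenamic acid. I'll score bump and dip separately against the 320 ms preceding each shock. If the dip goes, the drug acted, and any remaining bump stays out of my coupling term. If a separate run in 100 µM picrotoxin and 1 µM strychnine also removes the dip, I can reasonably model it through coupled amacrine cells.

Meanwhile, the bump gets a shock-dependent term of unknown mechanism, switched off when simulating vision. I won't label it intrinsic yet, since even survival would leave partial blockade, chemical excitation and efferents open. Natural synchrony may still involve coupling, but I'll constrain that with unshocked recordings.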